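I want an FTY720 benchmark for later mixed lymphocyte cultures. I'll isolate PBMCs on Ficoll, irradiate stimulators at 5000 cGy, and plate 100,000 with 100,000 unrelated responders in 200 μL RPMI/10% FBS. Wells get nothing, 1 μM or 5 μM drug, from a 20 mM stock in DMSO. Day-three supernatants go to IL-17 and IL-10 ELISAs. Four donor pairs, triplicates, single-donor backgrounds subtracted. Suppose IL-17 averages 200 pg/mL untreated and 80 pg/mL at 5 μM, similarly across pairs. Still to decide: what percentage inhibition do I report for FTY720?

Let's put the arithmetic up first. Taking the values as background-subtracted, we have (200 − 80)/200, a 60% fall. Now we ask whether anything besides FTY720 could account for it.

The untreated wells get no solvent, so we are really comparing drug plus DMSO with neither. Going from 20 mM to 5 μM is a 4,000-fold dilution, which leaves 0.025% DMSO, and the 1 μM wells contain 0.005%. Our higher figure is a quarter of the 0.1% routinely tolerated in lymphocyte cultures, and substantial cytokine suppression generally takes roughly 0.5–1% or more. For solvent to explain even a quarter of the drop, it would have to remove 30 pg/mL, which is unlikely at this concentration. A matched vehicle well is easy to include in later runs, but its absence gives us no reason to adjust or withhold this number.

Next we ask whether the cells are making less IL-17 or whether fewer are surviving. FTY720 is a lipophilic amine that can cause apoptosis at micromolar concentrations, and 5 μM is far above what its phosphorylated form needs to act on S1P receptors. The 10% serum binds much of the drug, making wholesale killing unlikely, though some cell loss could contribute. That would still be an effect of FTY720 on IL-17 output, so it bears on the mechanism and leaves the percentage intact. We would need a day-three viable count before calling the effect selective or noncytotoxic, and the IL-10 results will offer a first hint.

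So we report 60% inhibition of day-three IL-17 by 5 μM FTY720 relative to untreated cultures, stating the final DMSO concentration of 0.025%. That is a usable benchmark for later cultures run under the same conditions.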